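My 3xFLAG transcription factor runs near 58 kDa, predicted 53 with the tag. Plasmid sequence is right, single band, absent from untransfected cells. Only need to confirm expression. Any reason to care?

No, a 5 kDa difference is well within normal for SDS-PAGE. The acidic 3xFLAG tag and the disordered regions common in transcription factors both tend to slow migration, and prestained ladders are only approximate.

With the right sequence and a single band absent from untransfected cells, you have confirmed expression. Note the apparent and predicted sizes in the legend and carry on.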